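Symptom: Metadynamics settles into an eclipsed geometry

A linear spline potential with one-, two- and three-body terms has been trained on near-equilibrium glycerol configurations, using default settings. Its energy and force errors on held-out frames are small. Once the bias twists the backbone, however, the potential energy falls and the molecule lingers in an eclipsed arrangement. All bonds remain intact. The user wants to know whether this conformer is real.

Molecular energies lie several eV per atom below those of the separated atoms. A mean-based offset hides that depth from a body-ordered model, and can invert unsampled barriers.

Inspect the one-body terms. If they were averaged or freely fitted, replace them with fixed isolated-atom energies, using ground spin states and the training level of theory. Subtract these once per atom from every total, then refit with forces and no additional constant. Expect validation errors to rise a little. The remedy is not widely tested, so compare the suspect rotation with reference calculations before restarting.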